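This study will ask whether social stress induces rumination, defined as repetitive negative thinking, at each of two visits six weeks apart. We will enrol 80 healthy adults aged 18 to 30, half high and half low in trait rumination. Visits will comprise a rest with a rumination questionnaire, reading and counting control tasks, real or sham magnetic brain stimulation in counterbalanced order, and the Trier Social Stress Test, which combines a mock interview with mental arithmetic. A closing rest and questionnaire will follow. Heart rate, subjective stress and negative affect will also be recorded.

Each change score arises from everything between the two questionnaires, including control tasks and stimulation as well as stress. Under this sequence, roughly 40% of healthy young high ruminators rise reliably above the early baseline at a first visit. Almost none do at a second, when about a third end reliably below it. Low ruminators also show fewer increases, from a lower start and without extra decreases. Heart rate, stress and negative affect still rise, so they will not count as evidence of induced rumination.

Averaged over visits, high ruminators' scores fall before the stressor and recover afterwards. Whether that describes second visits alone remains open, so we will separate the visits and will not interpret decreases as reversal.

**Measurement.** Both rests will last 7 minutes under matched conditions. An additional questionnaire immediately before the stressor will provide a second baseline.

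**Individual change.** For each baseline, we will calculate the reliable change index as (post − pre) / (SD × √(2 × (1 − r))). SD will be that baseline's standard deviation at visit one, and r the questionnaire's reliability. The same denominator will serve for visit two.

**Reporting.** Within each visit and trait group, we will count indices above 1.96, below −1.96 and between those limits. About 2.5% are expected in each tail through error alone. Raw trajectories will accompany the counts.

**Interpretation.** If only visit two lacks a mean rise and has near-chance increases against both baselines, we will adopt a single exposure and recalculate power. If scores rise solely from the immediate baseline, we will report both results, state that this rating did not follow rest, and not declare failure. If the visits rise similarly, we will analyse both with treatment order in the model.

**Primary treatment comparison.** Planning will allow for only 2–5% of participants reliably exceeding the early baseline at visit two. The primary test of real versus sham stimulation will therefore compare groups at visit one.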